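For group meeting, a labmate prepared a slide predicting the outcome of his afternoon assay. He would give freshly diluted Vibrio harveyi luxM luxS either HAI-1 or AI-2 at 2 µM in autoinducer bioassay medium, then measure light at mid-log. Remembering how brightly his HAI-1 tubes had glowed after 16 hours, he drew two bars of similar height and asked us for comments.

That slide probably puts the HAI-1 bar about a thousandfold too high. The 16-hour tubes had time to accumulate their own CAI-1, so their glow may have reflected two signals. Count what will be present at mid-log, when HAI-1 will be nearly alone.

Redraw it at roughly 0.1% of AI-2 on a log scale. Also run 0.15 µM AI-2 with and without 0.1 µM HAI-1, predicting about twice the light from the pair. Since other groups' findings are mixed, test the prediction by reading the same cultures that afternoon and the following morning.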